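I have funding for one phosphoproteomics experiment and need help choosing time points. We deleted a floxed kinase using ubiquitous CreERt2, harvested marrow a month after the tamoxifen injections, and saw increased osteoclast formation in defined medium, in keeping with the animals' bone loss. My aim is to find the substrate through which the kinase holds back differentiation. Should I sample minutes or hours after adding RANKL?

Most people would start by profiling those same cultures, but their whole phenotype could be an imprint of a month inside a mutant mouse. There may be no relevant substrate in the macrophages.

First split cells from uninjected mice between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours. Confirm kinase loss and differentiate them, including submaximal RANKL. Subtract the treatment effect in Cre-negative cells from that in Cre-positive cells. If the increase returns, pilot your time points in these cultures. If it is clearly absent, save the money while you investigate other cell types.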